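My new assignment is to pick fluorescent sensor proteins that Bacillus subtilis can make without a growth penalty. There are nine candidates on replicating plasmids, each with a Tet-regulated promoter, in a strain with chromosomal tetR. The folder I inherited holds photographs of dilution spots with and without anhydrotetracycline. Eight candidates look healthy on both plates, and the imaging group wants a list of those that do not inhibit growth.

What do these photographs actually establish? They show that cells tolerate whatever amount induction delivered. TetR may still have been restraining the promoter, and I cannot count on extra inducer or a weaker repressor to end that. Removing TetR altogether is the stronger challenge.

So all nine plasmids go, in equal amounts, into one batch of the repressor-free parent, along with empty vector, a known inhibitor and a no-DNA blank. I will also transform the uninduced TetR strain to check each preparation. For each host, I will divide colonies per microgram by the empty vector figure, and then repeat the whole thing.

A thousandfold deficit would be persuasive, but tenfold would not. My provisional boundary is a hundredfold. It is borrowed from sparse mycobacterial evidence, so my replicates must confirm that it fits Bacillus.

Any sensor that reproducibly fails either test comes off the list. The rest must also grow normally in the parent and retain an intact promoter and insert. I will check the favorites by Western blot and describe them as tolerated at the expression reached.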